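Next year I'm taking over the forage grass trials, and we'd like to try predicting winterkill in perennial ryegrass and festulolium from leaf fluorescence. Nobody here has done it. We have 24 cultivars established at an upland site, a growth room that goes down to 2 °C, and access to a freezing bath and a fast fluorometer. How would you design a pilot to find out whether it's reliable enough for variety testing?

I'd run the pilot over two winters, testing whether fluorescence after controlled leaf freezing ranks cultivars as field survival does.

1. Use at least three field replicates, with known hardy and tender checks. Score live ground cover in autumn and after spring regrowth, noting snow mould and ice separately.
2. Find a discriminating temperature by testing hardened check leaves from −6 to −15 °C in 3 °C steps.
3. Sample in late autumn, midwinter and late winter, bagging ten young, fully expanded, undamaged leaves per plot. Keep the last date even if the first two disappoint: wheat and triticale leaves tend to predict survival better after weeks of natural frost, though your grasses may differ. Seed with ice at −2 °C, cool at 2 °C per hour, hold for an hour, and thaw overnight in darkness at 2 °C. Include unfrozen controls.
4. Dark-adapt for 30 minutes at room temperature, then record Fv/Fm and the performance index, also exporting trapping, electron transport and reaction centers per cross section as candidate predictors. Lay narrow leaves side by side to fill the clip.
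5. Harden potted plants for three to four weeks at 2 °C under short days. Test their leaves, and freeze tillers for regrowth as your fallback after a mild winter.
6. Choose the best date and parameter in year one, then test them unchanged in year two, allowing for species and ploidy differences.

A rank correlation around 0.7 in both winters, with no tender cultivar rated hardy, would justify validation at more sites. If disease drives the losses, expect poor prediction and keep relying on field scores.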